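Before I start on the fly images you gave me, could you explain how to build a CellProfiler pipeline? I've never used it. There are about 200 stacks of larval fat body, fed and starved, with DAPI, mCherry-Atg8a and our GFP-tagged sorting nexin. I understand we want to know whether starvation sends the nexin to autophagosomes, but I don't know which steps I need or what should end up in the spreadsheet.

A pipeline is a list of modules that CellProfiler runs on every image. Yours should find Atg8a puncta, then measure whether the nexin gathers on or beside them. Build it on about five fed and five starved stacks. Start in 2D, using Fiji to export one plane through the nuclei by a consistent rule, since projections create false overlap. Use Plot Profile across some puncta in each condition to see whether the GFP and mCherry peaks coincide. The nexin could arrive on endosomes that sit alongside, which intensity inside the puncta would miss.

Drag the files into Images, use Metadata to extract condition and larva from the filenames, and assign the channels in NamesAndTypes. Add IdentifyPrimaryObjects for nuclei, measuring a few first to set the diameter range. Use IdentifySecondaryObjects to grow approximate cells using the diffuse GFP, then IdentifyTertiaryObjects to get cytoplasm. Exclude the dark lipid droplets with Threshold and MaskObjects, or they will inflate your enrichment.

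For puncta, run EnhanceOrSuppressFeatures on mCherry with the Speckles option, then another IdentifyPrimaryObjects, starting with Robust Background thresholding and diameters equivalent to 0.5 to 3 µm in pixels. Set a minimum threshold so it doesn't find noise in fed tissue. Assign puncta to cells with RelateObjects, and use an inverted MaskObjects to get cytoplasm without puncta. Add MeasureObjectIntensity on the original GFP image, MeasureObjectSizeShape, OverlayOutlines, SaveImages and ExportToSpreadsheet. Check the outlines in Test Mode, then run everything with identical settings.

The spreadsheet should give you filename, condition, larva, cytoplasmic area, puncta number and size, and mean GFP in puncta and in the remaining cytoplasm. After subtracting background, the ratio of those two intensities is your main result if the peaks coincide, with values above one indicating enrichment. If they are offset, identify GFP puncta too, export the coordinates, and calculate each one's distance to the nearest Atg8a punctum in both conditions, compared with random positions in the same cytoplasm. Simple overlap or raw distances would mislead, because starvation makes more puncta and therefore more chance coincidences. Average per larva, since larvae are your replicates.

Before the full run, confirm that starved samples have more puncta, and that shifting the GFP image by a few microns removes the enrichment. Because mCherry survives in autolysosomes, call these Atg8a-positive structures when you write them up.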